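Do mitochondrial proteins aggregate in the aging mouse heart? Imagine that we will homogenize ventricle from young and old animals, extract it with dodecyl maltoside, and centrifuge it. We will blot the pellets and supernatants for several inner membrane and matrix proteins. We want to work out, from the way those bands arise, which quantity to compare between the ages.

Start with what a spin collects. Divide a protein's total, T, into three amounts: S stays in solution after gentle extraction, R pellets but can be released by sonication, and I pellets even after sonication.

A gentle extract gives a pellet share of (R + I)/T. A rise with age could come from either term, so this number cannot establish strong insolubility. Sonicating first moves R to the supernatant and leaves I/T. The comparison we need is therefore I/T in old hearts minus I/T in young hearts.

The distinction matters in LONP1-depleted human cells, where sonication lowers the amount of the membrane protein COX2 in the pellet, while the matrix proteins CLPX and TID1 remain insoluble. It has not been established in tissue, so treat these steps as the starting procedure for heart.

1. Extract both sets of homogenates in 1.5% dodecyl maltoside on ice for 30 minutes.
2. Leave one portion of each alone, to measure R + I. Sonicate the other in the detergent with eight 5-second pulses on ice, to measure I.
3. Centrifuge at 20,000 × g and 4°C for 20 minutes, retaining the supernatants.
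4. Rinse the pellets twice with PBS, and dissolve them for an hour in 8 M urea with 1% SDS. Restore the original lysate volume so that the fractions are comparable.
5. Blot equal volumes and take pellet/(pellet + supernatant). Report T separately, since abundance may also change.
6. Process LONP1-depleted human cells alongside, and check that their CLPX still pellets. If it doesn't, begin by turning the power down.

Nothing in this algebra identifies R, which could be unextracted membrane protein or breakable aggregate. Report it as detergent-insoluble but sonication-sensitive, and conclude that age makes a protein strongly insoluble only when the old hearts' excess persists in the sonicated portions.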